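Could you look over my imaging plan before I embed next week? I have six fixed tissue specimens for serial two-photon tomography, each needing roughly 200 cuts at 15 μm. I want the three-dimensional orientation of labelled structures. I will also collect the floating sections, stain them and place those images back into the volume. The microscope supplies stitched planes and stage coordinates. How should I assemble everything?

Most people would stack by stage coordinates, then register on tissue. However, planes that closely match their neighbours can drift a few hundred microns overall, imitating tilt. Stage readings miss specimen movement, and tissue registration confuses drift with real obliquity.

Instead, add 90 μm fluorescent agarose beads when embedding, aiming for a few hundred per plane. They must also be visible in your stained images. Each sphere keeps one lateral centre across several sections.

Fit each centre and its uncertainty σ, then match nearest neighbours across cuts. For bead b in planes i and j, define r = (x_bi − x_bj) − (d_i − d_j). Find all offsets d together by minimising Σr²/(σ_bi² + σ_bj²), with one fixed at zero. Repeat for y, and subtract the offsets before measuring orientations.

Identify collected sections by bead pattern, allowing for flips. Align them coarsely, then fit affine transforms to the corrected volume using at least 20 beads each.

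That drift estimate rests on one instrument, so plot your own offsets against depth and confirm that held-out beads stand upright.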